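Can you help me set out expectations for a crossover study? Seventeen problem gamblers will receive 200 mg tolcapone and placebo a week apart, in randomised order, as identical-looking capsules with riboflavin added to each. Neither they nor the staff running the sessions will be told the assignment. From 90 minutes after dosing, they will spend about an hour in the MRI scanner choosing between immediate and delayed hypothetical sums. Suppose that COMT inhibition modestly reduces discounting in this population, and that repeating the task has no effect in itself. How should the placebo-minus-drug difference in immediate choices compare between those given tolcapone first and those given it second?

The two-period crossover grew up around stable conditions and short-acting, reversible treatments. It relies on people returning to the same baseline, and on the treatments being indistinguishable, so the question is whether tolcapone in gamblers has those properties.

Carryover would shrink the difference in those given tolcapone first, because their placebo session would retain some benefit. But tolcapone inhibits COMT reversibly and has a half-life of roughly two to three hours. A week is more than fifty half-lives, and a lasting change from one dose is unlikely. Discounting is also fairly stable over a week, and you have stipulated no effect of repetition. Your scan, at 90 to 150 minutes, falls around the expected plasma peak in both groups.

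Recognition of the drug could matter too, particularly at the second visit, when people have something to compare it with. Tolcapone's most obvious cue is intensified yellow urine, which riboflavin in both capsules should largely mask. A single 200 mg dose usually has little subjective effect, although occasional nausea or dizziness is possible. To produce an order difference, several people would have to identify the drug, believe it should make them more patient, and act on that differently according to sequence. That seems unlikely here, and asking for treatment guesses at the end would document it.

You should therefore expect a modest positive placebo-minus-drug difference of about the same size in both groups, with fewer immediate choices on tolcapone whichever visit it falls on. With only eight or nine people per sequence, the observed means may differ noticeably by chance, and one could even fall below zero. Estimate the drug effect from both sequences together, with period in the model, and expect the period term to be near zero.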